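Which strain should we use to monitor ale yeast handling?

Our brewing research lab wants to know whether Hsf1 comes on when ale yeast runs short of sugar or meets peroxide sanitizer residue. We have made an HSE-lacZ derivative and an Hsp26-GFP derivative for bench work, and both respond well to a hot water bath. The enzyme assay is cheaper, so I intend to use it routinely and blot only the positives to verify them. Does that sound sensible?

Use both strains from the start. The water bath qualifies them only for heat. In laboratory yeast, synthetic HSE-lacZ can reveal peroxide stress while nearly overlooking sugar starvation, and Hsp26-GFP can behave the other way round. Your workflow might therefore miss the hunger response and veto the sanitizer response.

The evidence is mixed and may not transfer to ale strains, so check yours. Expose each derivative to both treatments at several strengths and durations, calculate treated/mock ratios, and monitor each treatment with whatever responds repeatably. Follow up a positive even when its partner stays flat.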